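A plankton ecologist naturally assumes that genus-specific primers amplify only that genus. In Arctic water, primers for the diatom Pseudo-nitzschia also match a common diatom from another genus, whose product is of a plausible size and adds a false species.

A neurobiologist may similarly equate a neuronal stain with axons. Around cultured retina previously deprived of blood, migrating support cells can stain too, exaggerating regrowth. Each label takes in more than expected once it leaves familiar ground.

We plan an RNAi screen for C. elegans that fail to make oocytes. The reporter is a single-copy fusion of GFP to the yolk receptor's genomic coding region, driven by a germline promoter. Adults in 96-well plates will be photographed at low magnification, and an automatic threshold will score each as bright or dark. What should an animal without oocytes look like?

It may not be dark. As with the primers and the stain, everything detected is being assigned to one source, while this promoter is on unfamiliar ground beside another gene's introns. Any second source could make oocyte-free animals score as normal, losing true hits.

Expect some intestinal expression to be likely. A single-copy germline construct encoding this oocyte protein can produce it, possibly through intronic sites for gut GATA factors, though its strength can't be forecast. Before screening, review the whole construct and image oocyte-free reporter animals beside equally treated, age-matched untagged ones. Subtract the untagged gut mean instead of assuming that the glow is autofluorescence. If the remainder exceeds control variation, score only the gonad region, or build and verify a cDNA reporter with synthetic introns.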